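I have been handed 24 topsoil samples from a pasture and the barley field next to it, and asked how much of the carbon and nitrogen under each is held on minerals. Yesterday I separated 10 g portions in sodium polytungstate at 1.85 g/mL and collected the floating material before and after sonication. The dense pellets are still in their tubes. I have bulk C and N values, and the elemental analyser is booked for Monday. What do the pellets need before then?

They look as if they need rinsing, but diluting that sodium-rich liquid releases organic matter into the water I would discard. Three washes could cost about a tenth of total soil carbon. So I will aspirate the liquid, dry the pellets unwashed at 50 °C to constant mass, weigh them and grind them whole. Pool C is measured C × pellet mass including salt / starting dry soil mass, so the dilution cancels. Nitrogen works likewise. First I must confirm that the powder itself is essentially free of C and N.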